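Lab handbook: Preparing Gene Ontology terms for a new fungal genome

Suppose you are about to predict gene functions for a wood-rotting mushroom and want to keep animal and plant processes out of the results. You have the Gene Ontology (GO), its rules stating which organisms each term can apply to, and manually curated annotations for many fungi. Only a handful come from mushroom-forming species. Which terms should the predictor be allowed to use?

Most people would delete every term barred from fungi, together with its descendants. For green plants in the April 2024 GO, that operation removes some curated annotations. Arabidopsis root genes lose epidermal cell fate specification because it sits beneath epidermis development, which is barred from plants. Whether fungi have similar conflicts is unsettled. If they do, your predictor would lose known functions without warning, so proceed as follows.

1. List the terms you would delete, once with and once without following "regulates" links. Those links can carry a deletion to additional terms.
2. Intersect both lists with the manually curated annotations of all fungi. This is the essential step, because it shows which known functions would vanish. Mushroom annotations alone are too scarce for an empty overlap to mean much.
3. If nothing overlaps, prune as usual, since no curated function is at stake.
4. If a few terms overlap, read the sources behind their annotations, because either the rule or the annotation could be wrong. Move the annotation to a suitable fungal term if one fits, keep the term as an exception if the biology is sound, or drop the annotation if it is unsupported. Prune the rest.
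5. If many valid annotations overlap, build the allowed set upward. Combine all curated fungal terms with terms marked as exclusive to fungi, then add all their ancestors. This preserves curated terms, although it is not known to outperform pruning with exceptions.
6. Inspect any upward-built set for intruders and gaps. In plants, this construction keeps about a quarter of GO, admits circulatory system development and omits the valid but unannotated seed dehydration. If you find similar errors, first try hiding foreign ancestors from outputs and adding missing terms by hand.

Release the term set to the predictor once every overlap has a recorded decision.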